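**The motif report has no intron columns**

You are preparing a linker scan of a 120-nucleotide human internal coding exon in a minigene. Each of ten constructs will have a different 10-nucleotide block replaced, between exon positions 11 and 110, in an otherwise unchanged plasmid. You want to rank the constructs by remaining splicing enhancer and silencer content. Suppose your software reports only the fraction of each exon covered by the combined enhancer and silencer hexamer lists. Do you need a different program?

**Diagnosis:** Nothing needed for this ranking is missing. Intron values matter when you distinguish real human internal coding exons from unused lookalikes across the genome. Each candidate then has its own surroundings, and comparing its motif coverage with theirs improves classification. Your ten constructs all carry the same introns. Adjusting each exon against that shared value cannot reverse the order of any pair.

**Action:** Keep the program. Sort the constructs by exonic enhancer coverage and, separately, by exonic silencer coverage, and proceed with the linker scan.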